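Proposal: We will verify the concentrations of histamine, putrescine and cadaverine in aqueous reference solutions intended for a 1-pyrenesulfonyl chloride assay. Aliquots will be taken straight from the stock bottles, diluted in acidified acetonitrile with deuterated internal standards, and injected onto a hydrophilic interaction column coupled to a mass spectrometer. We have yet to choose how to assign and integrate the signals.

Review: One analyte can exist in alternative forms, so I considered whether preparation might fix these as distinct products, scattering its signal. That is probably part of why histamine can give three peaks after pyrenesulfonyl labelling, where they must be located and summed.

Such trapping needs a covalent reaction, and these aliquots never meet the label. In free histamine, the ring nitrogens exchange protons far faster than a column can separate the forms, so it travels as one compound.

Use the conventional treatment. Identify each amine by mass and retention in a mixed standard, integrate its single peak, and calibrate the area ratio to its deuterated partner.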